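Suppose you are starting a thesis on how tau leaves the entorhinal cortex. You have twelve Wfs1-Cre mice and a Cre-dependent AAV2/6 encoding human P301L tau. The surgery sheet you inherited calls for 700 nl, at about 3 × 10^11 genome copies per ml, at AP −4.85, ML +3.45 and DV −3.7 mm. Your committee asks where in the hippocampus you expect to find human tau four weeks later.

Many of you will say CA1, because Wfs1 neurons project there while reelin neurons supply the dentate gyrus. But look at the last coordinate. At DV −3.7, you should predict dentate tau with weaker CA1 labeling. For CA1-selective spread, raise the needle to −3.3. The mouse line alone does not fix the destination.

Why would 0.4 mm matter? Wfs1 neurons nearer the lateral entorhinal cortex may include stellate cells that join the perforant path. That explanation is unproven, and evidence for the shift itself is limited, so pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether the axons end in CA1 stratum lacunosum or the dentate molecular layer.

In your tau animals, map each injection's center and ventral extent blind to the hippocampal result, and keep dorsal and ventral placements separate. Then subtract the density of tau-positive dentate somata from that in CA1. Tell your committee to expect a positive number dorsally and, more tentatively, a negative one with the sheet as written.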